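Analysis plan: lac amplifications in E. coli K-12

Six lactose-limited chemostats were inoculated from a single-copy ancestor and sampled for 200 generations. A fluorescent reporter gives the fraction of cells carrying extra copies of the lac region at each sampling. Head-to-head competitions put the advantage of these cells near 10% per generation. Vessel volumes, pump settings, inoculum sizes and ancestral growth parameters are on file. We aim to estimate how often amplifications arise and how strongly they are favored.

Both parameters will be inferred with an explicit chemostat model. At this selection strength, a Wright–Fisher fit is expected to recover the selection coefficient, s, but inflate the formation rate three- to fivefold, with credible regions that miss the truth, even at matched effective population size. Because the rate absorbs timing errors, neither close fits nor agreement with our competitions will count as validating it.

**Model.** We will track ancestral cells, amplified cells and other beneficial mutants using:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

Here g is growth rate, r its maximum, x cell density, S vessel lactose, S₀ feed lactose, k the half-saturation constant, D dilution rate and Y yield. Generation time is ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1). Simulations will run from inoculation, with Poisson divisions, washouts and mutations in short steps. Generation zero will match our records.

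**Inference.** We will train a spline-flow neural posterior estimator on 100,000 simulations from broad log-uniform priors, then check stability with independent training sets. Vessels will be fitted individually, using only the initial sweep wherever later reversals spoil the early fit. We will vary the assumed rate and benefit of competing mutations.

**Calibration.** Both models will be fitted to chemostat simulations with known parameters near our estimates. We will record estimated-to-true rate ratios and interval coverage. Testing Wright–Fisher on its own output would conceal the bias.

**Reporting.** The chemostat estimate will be primary, and any Wright–Fisher rate will be divided by our measured ratio. Should both routes prove impossible, with s still near 0.1, we will divide the estimate by four, its lower limit by five and its upper limit by three, labeling this approximate. These factors have narrow support and may not transfer to our bacteria. Even the chemostat rate will be described as model-dependent and unconfirmed by direct measurement.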